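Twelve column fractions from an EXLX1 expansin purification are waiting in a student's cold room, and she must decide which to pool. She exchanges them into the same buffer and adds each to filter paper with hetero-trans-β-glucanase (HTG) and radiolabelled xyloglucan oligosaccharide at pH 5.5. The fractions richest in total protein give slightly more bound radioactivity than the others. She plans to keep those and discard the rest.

Expansin barely stimulates HTG at the enzyme's optimum, pH 5.5, acts moderately at 6–6.8 and acts most strongly at 4.5.

**Can she pool yet?** No. Active fractions could look empty, while unrelated proteins might raise counts by stopping HTG from sticking to cellulose.

**How should she choose conditions?** Because evidence is slim, she should try known expansin at all four values, picking the greatest reproducible with-to-without ratio of blank-subtracted counts that are well above background.

**Which fractions should she keep?** She should keep those that stimulate at that pH with 0.33 mg/ml bovine serum albumin in every reaction, since genuine stimulation withstands excess albumin.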